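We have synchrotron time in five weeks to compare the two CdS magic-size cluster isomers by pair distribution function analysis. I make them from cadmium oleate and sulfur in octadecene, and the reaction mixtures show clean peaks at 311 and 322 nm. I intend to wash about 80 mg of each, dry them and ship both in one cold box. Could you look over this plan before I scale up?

Remake both with phenylacetic acid replacing oleic acid in the cadmium precursor. Washing can turn some oleate clusters into ordinary quantum dots, making the structure look larger and more ordered. Phenylacetate clusters tolerate purification better, although the evidence is qualitative and labs differ. Check for new longer-wavelength absorption after washing and drying.

Reconsider the shared cold box, too. Even powders can switch from 322 to 311 nm at 15 °C, and back at 50 °C. Control each sample's temperature through drying, shipping and measurement, and repeat its spectrum after scattering.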